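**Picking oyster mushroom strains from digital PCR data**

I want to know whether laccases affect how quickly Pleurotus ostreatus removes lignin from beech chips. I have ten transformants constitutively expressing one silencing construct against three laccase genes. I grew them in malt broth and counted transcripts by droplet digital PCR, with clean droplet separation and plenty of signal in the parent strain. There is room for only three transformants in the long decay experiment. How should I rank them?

**Accepted answer**

Most people would sort by the broth counts and keep the lowest. However precise those counts are, a laccase silenced in broth may rebound on wood, even beyond the parent's level. Evidence outside pathogens is sparse, so check with a small beech-chip culture.

Grow the candidates, parent and empty-vector control in triplicate, sampling early and established growth. For each laccase, divide its copies by the geometric mean of stable reference genes, then by the parent's ratio on chips that day. Keep strains with all three individually reduced at both stages.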